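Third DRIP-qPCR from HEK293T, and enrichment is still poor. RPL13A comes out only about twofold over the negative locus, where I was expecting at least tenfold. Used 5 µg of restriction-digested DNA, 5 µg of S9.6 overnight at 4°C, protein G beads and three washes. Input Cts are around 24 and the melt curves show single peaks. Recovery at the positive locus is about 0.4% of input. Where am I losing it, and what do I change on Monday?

My best bet is that you're losing hybrids before the IP. RPL13A usually recovers several percent of input, so yours is low, while your qPCR looks fine.

On Monday, make fresh DNA from subconfluent cells by overnight SDS and proteinase K lysis at 37°C, phenol-chloroform extraction and spooling. Don't vortex, overdry or heat-inactivate the digest. Above all, omit RNase A, which degrades hybrids in low salt. Check for complete digestion on a gel, then clean up.

Next likeliest is poor capture, from tired antibody or too few beads. Use 10 µg of fresh S9.6 with about 8 µg DNA in 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton X-100, then 50 to 100 µl of bead slurry for two hours. Elute with SDS and proteinase K at 55°C for 45 minutes.

To tell these apart, run old and new DNA side by side, spiked with a synthetic hybrid you can amplify, plus an RNase H-treated control. Good spike recovery with poor RPL13A implicates the prep. If both are poor, change antibody lot and beads. Without a spike, dot blot both preps with and without RNase H.

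Your negative, at about 0.2%, is also a little high, so make each wash 10 to 15 minutes and move the beads to a fresh tube before eluting.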